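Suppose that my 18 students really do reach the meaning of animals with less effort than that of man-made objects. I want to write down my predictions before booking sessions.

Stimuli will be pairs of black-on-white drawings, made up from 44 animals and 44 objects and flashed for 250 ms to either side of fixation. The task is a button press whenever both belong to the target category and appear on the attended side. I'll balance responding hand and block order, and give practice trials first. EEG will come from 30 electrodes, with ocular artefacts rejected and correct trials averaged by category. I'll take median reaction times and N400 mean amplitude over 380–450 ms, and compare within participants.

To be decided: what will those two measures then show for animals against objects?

Animals should give shorter median reaction times and a smaller N400, meaning a less negative mean voltage over 380–450 ms than objects give, probably clearest at central and parietal sites. As a rough guess, the speed advantage will be tens of milliseconds.

Easier access to meaning lets the decision that both drawings belong to the target category finish sooner. N400 amplitude generally grows with the effort of retrieving and integrating meaning, so objects should produce the larger negativity. Balancing hand and block order, with practice beforehand, keeps motor and learning effects from favouring either category.

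The window may also catch the rising target P3, which could arrive earlier for animals if they are classified sooner. That would make animals more positive too, so it could enlarge the difference but would not reverse the prediction. I will compare categories at the same target and attention status.

Both predictions will be tested as paired differences, with animals minus objects expected to be negative for reaction time and positive for voltage.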